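Anything tested only against its own absence collects credit for all the consequences of putting it there, including those unrelated to its special function.

In fly larvae lacking the orientation protein Dachsous, restoring it locally shifts distant cells slightly, as if a message were being passed along. Similar shifts occur, for unknown reasons, when its partner Fat is missing and no such message can be sent.

Likewise, a yeast added to a sheet of gut cells can raise its electrical resistance and seem to strengthen the barrier. But even damaging yeast do this at first, possibly because a coating of settled cells resists current. The mechanisms need not be alike for the mistake to be the same.

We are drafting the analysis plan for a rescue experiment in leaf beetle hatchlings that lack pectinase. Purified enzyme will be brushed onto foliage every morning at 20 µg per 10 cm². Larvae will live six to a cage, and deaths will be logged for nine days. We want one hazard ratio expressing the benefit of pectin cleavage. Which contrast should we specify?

Enzyme versus vehicle would repeat the comparison with plain mutant flies or yeast-free cells. Here the incidental consequence is that larvae poorly equipped to open plant cells find protein lying outside them. The resulting ratio would make cleavage look more protective than it is.

Even this much protein, without any activity, partly restores their survival, probably through nutrition. The design must therefore include boiled enzyme, confirmed inactive, and serum albumin, both matched to the active enzyme in mass and wetting agent. Power it for intermediate survival in those groups, and never pool them with vehicle. Fit a Cox model accounting for cages. Specify active versus boiled as the primary, catalytic contrast, and albumin versus vehicle as a separate estimate of what protein alone contributes.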